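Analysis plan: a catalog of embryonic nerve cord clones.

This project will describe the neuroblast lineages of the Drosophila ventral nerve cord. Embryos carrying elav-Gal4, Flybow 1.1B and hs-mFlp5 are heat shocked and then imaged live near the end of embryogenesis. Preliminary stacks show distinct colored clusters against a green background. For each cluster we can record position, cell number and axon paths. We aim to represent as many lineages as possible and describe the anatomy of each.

**Sampling.** One early shock would underrepresent late-delaminating neuroblasts, because color switching apparently occurs after delamination. Separate one-hour collections at 25°C will therefore receive one shock at either stages 5–8 (2.5–3.5 hours) or stage 11 (6–7 hours). Both will be scored at stages 16–17.

**Assignment.** We will match cluster positions and visible axons to dye-labeled references. First-born neurons will not be required for a match, since switching often follows the first division.

**Coverage.** Clones will be tabulated by lineage and cohort after each session. Persistent scarcity will prompt a shock closer to that lineage's delamination before further screening.

**Anatomy.** Cell counts will be kept separate by cohort and reported as lower bounds. Early lineages will be described from early shocks, with missing reference cells and projections listed. Any claim of completeness will require DiI labeling of single neuroectodermal cells.

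**Limits.** The evidence for this timing is indirect, and our cohort table will serve as a check. Unrecovered lineages will be reported as unsampled.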